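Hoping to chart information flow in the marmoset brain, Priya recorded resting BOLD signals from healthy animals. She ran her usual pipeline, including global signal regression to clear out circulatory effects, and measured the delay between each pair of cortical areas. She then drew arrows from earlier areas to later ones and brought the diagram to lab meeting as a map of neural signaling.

Those arrows may simply point from fast hemodynamic responders to slow ones. Cortical lags most likely reflect local response timing more than travel, and global regression leaves them because individual networks carry similar delays. Priya should stimulate visual cortex synchronously, map lags against the activated region's mean, and correlate that map with resting lags against the gray matter mean, before regression. A match means the ordering needs no propagation. She should subtract regional timing, approximated by that resting map, before drawing arrows. Evidence is mixed even in humans, so she must check her marmosets.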